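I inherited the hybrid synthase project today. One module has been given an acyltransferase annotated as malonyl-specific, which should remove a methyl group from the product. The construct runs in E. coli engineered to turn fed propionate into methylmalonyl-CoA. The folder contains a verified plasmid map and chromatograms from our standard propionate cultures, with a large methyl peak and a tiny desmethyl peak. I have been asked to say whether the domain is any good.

My instinct is to blame the domain, but what did it have to work with? We boost its competing substrate while fatty acid synthesis drains its own. If desmethyl/methyl is roughly module selectivity times the malonyl-CoA/methylmalonyl-CoA ratio, one feed leaves me with two unknowns. I will write "undetermined" for now.

What I mainly need is more malonyl-CoA, which could swing the products a hundredfold or more. Malonate alone won't do much, so I will integrate the Rhizobium trifolii importer and ligase genes, matC and matB, under lacUV5.

I will grow both hosts in rich defined medium to OD600 0.6, cool to 18 °C, and add 0.1 mM IPTG and 20 mm propionate, since the other modules still need it. Each host then gets six days with or without 20 mM neutralized sodium malonate.

I want both titres and their molar ratio. If desmethyl titre climbs only with genes and malonate together, supply was limiting, and I judge from that culture. Domains may differ, so if nothing moves, I will measure malonyl-CoA by LC-MS before suspecting the protein.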